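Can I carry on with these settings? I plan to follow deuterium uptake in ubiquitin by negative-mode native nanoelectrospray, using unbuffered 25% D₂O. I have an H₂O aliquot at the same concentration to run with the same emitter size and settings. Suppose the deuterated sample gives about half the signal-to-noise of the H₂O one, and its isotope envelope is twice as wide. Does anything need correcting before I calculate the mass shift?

No correction is needed. D₂O can suppress proteins in negative mode: from unbuffered water and wide emitters, a small basic protein loses roughly tenfold in signal-to-noise at 25% D₂O. The warning sign is a drop, against matched H₂O, far larger than isotope broadening explains.

Your envelope, however, would be twice as wide. Spreading the same ions over twice the width halves the peak height, which accounts for your entire loss. Keep your settings and calculate the shift from the envelope centroids as usual.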